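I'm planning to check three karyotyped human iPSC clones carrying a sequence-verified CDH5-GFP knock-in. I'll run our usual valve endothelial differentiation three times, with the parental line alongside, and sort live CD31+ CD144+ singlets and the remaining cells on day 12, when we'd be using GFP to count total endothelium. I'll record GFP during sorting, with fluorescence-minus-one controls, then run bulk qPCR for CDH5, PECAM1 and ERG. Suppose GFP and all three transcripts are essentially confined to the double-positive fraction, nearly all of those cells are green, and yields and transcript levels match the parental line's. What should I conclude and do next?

That result would support using GFP to count endothelium, because it addresses both ways the count could go wrong.

Overcounting is plausible in a valve differentiation, where cells can turn mesenchymal and switch off CDH5 while GFP, with a half-life of around a day, lingers for several more. Those cells would appear as green events outside the double-positive gate once they lost their surface markers, and you would have seen essentially none. Undercounting through silencing or weak expression would appear as dark cells inside the gate, yet nearly all of yours would be green. Both comparisons are made cell by cell on the day you intend to use the reporter.

A subtler risk is that GFP and CD144 report the same gene, so they could agree while both miss CDH5-low endothelium. Your qPCR on the remaining cells covers this, since such cells should still carry PECAM1 and ERG, as should any whose surface CD144 was stripped during dissociation. Bulk measurement does dilute rare cells, but a population making up 3% of the remainder, with ordinary expression, would come up only about five cycles behind the sorted endothelium and be readily measurable. If a third of the culture is endothelial, even 1% hidden in the remainder means missing only about 2% of the total. That would become important at yields of a few percent, which I would not expect from an established protocol.

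Damage from the insertion also looks unlikely, given parental yields and transcript levels across three clones and three runs. These markers do not establish valve identity, but a total endothelial count does not depend on that.

I would conclude with good confidence that GFP faithfully reports total endothelium on day 12 of this differentiation in all three clones. Run the validation as designed and, if it comes out as you describe, start counting by GFP with no further experiments.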